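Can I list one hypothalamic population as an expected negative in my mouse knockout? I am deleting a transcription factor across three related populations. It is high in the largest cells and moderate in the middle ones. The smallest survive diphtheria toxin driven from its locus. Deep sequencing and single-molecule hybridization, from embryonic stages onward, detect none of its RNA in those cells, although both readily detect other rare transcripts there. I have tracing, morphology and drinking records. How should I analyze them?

Yes, predict no direct effect in that population and run your usual comparison with littermates.

The time to distrust a negative label is when it rests on survival alone. Killing requires enough toxin, so survivors can include weak expressers that still rely on the factor. Where the factor is graded across subtypes, deleting it can push those cells beyond their normal low end and weaken the behavior they serve.

Your RNA measurements remove that concern. Two sensitive assays find nothing, both can see rare transcripts in the same cells, and you have covered development. You have no low-level supply for the knockout to take away.

Here is how I would proceed.

First, write down your prediction and primary measurements before unblinding. Decide how large a difference would matter biologically.

Second, verify loss of the gene product in the two populations that normally make it. They show whether the knockout worked.

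Third, identify the small cells by projection and independent markers, and sample equivalent levels of the hypothalamus in both genotypes.

Fourth, compare cell number, soma size and dendritic length. Average within each mouse or use a mixed model, since cells from one animal are not independent replicates.

Fifth, give each difference with its confidence interval. Describe the population as essentially unchanged only if the intervals exclude the differences you decided would matter.

Finally, analyze drinking with your normal measures, such as daily intake and bout structure. Keep in mind that the animal has lost the gene from two other populations. Its behavior could change through those cells, and they could also influence the small cells through their connections. If you see a difference, investigate that route first, using deletion restricted to an expressing population.

In your methods, cite the RNA measurements as the basis for calling the cells negative.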